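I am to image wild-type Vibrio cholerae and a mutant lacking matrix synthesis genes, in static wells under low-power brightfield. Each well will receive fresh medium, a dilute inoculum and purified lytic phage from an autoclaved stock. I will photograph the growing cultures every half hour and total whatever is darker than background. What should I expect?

I will be calling things biofilm on appearance, which overcounts whenever something else looks the same. With phage and a matrix mutant, the obvious candidate is the large, matrix-free aggregate that such strains can form after lysis. Counting those raises the mutant's score and hides its defect, so an infected matrix-null strain is needed to set an exclusion rule.

But those aggregates depend on cells being lysed, and autoclaved phage cannot infect anything. These are simply growing cultures. I expect wild type either to stay planktonic or to form true biofilm colonies, depending on the medium, and the mutant to stay evenly dispersed. I will subtract the blank, use one threshold for both strains and report the totals.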